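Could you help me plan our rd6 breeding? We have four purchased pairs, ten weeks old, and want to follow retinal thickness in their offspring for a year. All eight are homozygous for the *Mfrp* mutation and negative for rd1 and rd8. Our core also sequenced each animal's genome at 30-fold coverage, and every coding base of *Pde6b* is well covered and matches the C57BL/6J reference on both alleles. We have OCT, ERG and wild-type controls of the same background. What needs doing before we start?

Pair the animals as planned, because you already have the genotypes you need.

Purchased rd6 mice call for an extra test when *Pde6b* has been checked only with an rd1 assay. That assay targets exon 7 and misses rd10, the c.1678C>T change in exon 13. Two unnoticed carriers produce about one-quarter homozygous pups, which lose the outer nuclear layer by six weeks and make MFRP loss look far worse than it is. Your core read every coding base of the gene in every founder, including that position, and found only the reference allele. These parents have no rd10 to pass on, and a separate exon 13 amplicon would tell you nothing new.

The rest is ordinary colony work.

1. Set up the four pairs, and record the parents and litter of every pup. Archive founder DNA along with the sequence files.
2. House the mutants and their age-matched controls under the same lighting, and draw experimental animals from all four pairs.
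3. Take baseline OCT scans at four and six weeks. Measure at fixed distances from the optic nerve head, with the reader masked to genotype. Expect a somewhat thinned outer retina with the outer nuclear layer still clearly present.
4. Repeat the scans at regular intervals through the year. Add scotopic ERG at about ten weeks, when responses should be reduced but recordable.
5. Average the two eyes of each mouse, and compare thickness over time between genotypes, allowing for litter and repeated measurements. You can read gradual thinning as the expected rd6 phenotype.
6. Genotype any future import for rd6, rd1, rd8 and rd10 before it breeds, since your sequence data cover only these eight. As in any colony, investigate if a subset of a later generation looks strikingly worse than its littermates.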